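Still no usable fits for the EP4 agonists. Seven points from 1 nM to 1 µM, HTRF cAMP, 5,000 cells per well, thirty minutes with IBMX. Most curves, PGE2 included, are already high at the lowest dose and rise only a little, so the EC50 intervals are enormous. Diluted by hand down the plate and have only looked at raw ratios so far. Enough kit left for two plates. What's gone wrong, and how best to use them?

Your range probably starts too high, since PGE2 can be subnanomolar at EP4. Excess cAMP may also be saturating the kit, and reused tips can carry agonist down the series.

1. Convert your existing ratios to cAMP if you ran standards. Competitive HTRF ratios fall as cAMP rises, so check the direction too.
2. On plate one, run standards, vehicle and PGE2 from 10 fM to 1 µM in tenfold steps, at 500, 1,500 and 5,000 cells. Change tips at every dilution. Low vehicle cAMP with a full curve confirms the range problem, while responses beyond the standards mean too many cells. If vehicle stays high, reduce IBMX and pretreat with indomethacin to suppress endogenous prostaglandins.
3. On plate two, run your priority agonists and PGE2 in duplicate at the best density and range, with standards, and fit interpolated cAMP.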